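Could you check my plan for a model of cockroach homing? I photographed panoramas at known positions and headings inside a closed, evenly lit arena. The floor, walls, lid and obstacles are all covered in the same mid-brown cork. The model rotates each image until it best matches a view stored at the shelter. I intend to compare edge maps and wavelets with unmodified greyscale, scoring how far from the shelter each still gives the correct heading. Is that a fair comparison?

Pixel matching is driven by the largest brightness differences between views. Outdoors, bright sky against dark plants can therefore handicap greyscale, and the sky needs zeroing before other encodings are judged. Your evenly lit cork lid matches everything beneath it, so that contrast is absent and your comparison is fair.

Keep unmodified greyscale as the baseline. Compare the encodings at matched resolutions, treat errors beyond 22.5° as failures, and report the displacement at which 10% of locations fail. An encoding that reaches farther deserves the credit in this arena.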